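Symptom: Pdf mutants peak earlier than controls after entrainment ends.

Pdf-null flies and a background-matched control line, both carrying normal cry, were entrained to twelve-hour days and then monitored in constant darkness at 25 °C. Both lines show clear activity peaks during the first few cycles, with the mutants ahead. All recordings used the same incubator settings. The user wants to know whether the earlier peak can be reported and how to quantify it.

Assessment: The direction of a phase difference becomes suspect when flies lacking both CRY and PDF signaling are recorded in constant light. Brightness can then erase or reverse the difference, so several intensities are needed. These flies have CRY and were recorded in the dark, where there is no illumination to affect the result. The standard comparison applies.

Action: Fit a cosine to each rhythmic fly's activity on the same early day, such as day two, because Pdf-null rhythms often weaken with time in darkness. Express the peaks in hours after projected lights-on and take a circular mean for each line. Calculate ((mutant − control + 12) mod 24) − 12, for which negative values mean an earlier mutant peak. Obtain a confidence interval by resampling flies, and confirm it in an independent run.

Reporting: State that activity peaked earlier by the estimated amount on that day of darkness. Include the entrainment conditions, percentage rhythmic and periods, since a short period adds to the lead each cycle. No intensity series is required.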